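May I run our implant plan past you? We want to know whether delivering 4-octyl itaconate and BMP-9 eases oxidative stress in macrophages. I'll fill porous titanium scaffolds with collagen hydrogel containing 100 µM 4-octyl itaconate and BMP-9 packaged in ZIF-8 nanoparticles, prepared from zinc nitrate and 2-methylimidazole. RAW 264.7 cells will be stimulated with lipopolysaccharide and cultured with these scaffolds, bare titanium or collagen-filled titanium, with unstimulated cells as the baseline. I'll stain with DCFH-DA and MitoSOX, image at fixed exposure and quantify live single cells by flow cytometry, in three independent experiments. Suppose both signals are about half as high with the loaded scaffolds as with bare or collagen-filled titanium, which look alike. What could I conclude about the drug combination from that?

Let's write down what separates the loaded scaffold from collagen-filled titanium: 4-octyl itaconate, BMP-9 and ZIF-8. Our matching controls tell us collagen adds little, but neither contains the carrier, so its effect cannot cancel.

Could that effect be large enough to matter? ZIF-8 releases zinc in medium and in macrophage lysosomes. It is roughly 29% zinc, so just 10 µg/mL could supply about 45 µM, a biologically active level. Moderate zinc induces metallothionein and can dampen lipopolysaccharide signalling, while excess damages mitochondria and raises oxidant production. Without the released dose, we cannot tell whether the carrier supplies part of our halving or hides a larger benefit. Live-cell gating removes dead cells but leaves those responses intact.

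Then we have the two drugs, which always arrive together. Since 4-octyl itaconate activates Nrf2, it is our likeliest contributor, although 100 µM in the gel will be diluted on release. We could plausibly see the same result with BMP-9 doing nothing.

So we can conclude that the complete formulation roughly halves both oxidant-sensitive signals, consistent with less oxidative stress, but we cannot yet credit the drug combination. Let's add collagen-filled scaffolds with empty ZIF-8 at a matched dose, checking zinc release and viability. Outperforming that arm would establish a drug effect. Adding each drug alone on the same ZIF-8 background would then tell us whether the pair does better than either.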